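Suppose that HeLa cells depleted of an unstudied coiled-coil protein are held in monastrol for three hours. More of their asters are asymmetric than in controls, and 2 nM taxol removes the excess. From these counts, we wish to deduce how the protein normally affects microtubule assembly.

Losing a brake on assembly can disturb dynamics and yield taxol-reversible asymmetry. Losing a promoter can too. Since both hypotheses allow our observation, the counts establish only involvement in spindle microtubule dynamics.

Direction therefore requires measurements on which the hypotheses disagree. Measure spindle regrowth after chilling, including time zero, and tubulin assembly with purified protein. A promoter predicts slower regrowth after depletion and more polymer in vitro, whereas a brake predicts the reverse. Assign a role when both agree.

The promoter premise has thin, mixed support, so check it against your own results.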